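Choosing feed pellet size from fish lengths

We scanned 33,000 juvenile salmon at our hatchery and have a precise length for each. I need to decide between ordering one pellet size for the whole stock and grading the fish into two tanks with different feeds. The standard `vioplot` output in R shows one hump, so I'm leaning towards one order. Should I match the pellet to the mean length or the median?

Best answer: First find out whether there is a single typical fish. With two similarly numerous size classes, both the mean and the median land between them, and the pellet may suit neither well. Your hump doesn't exclude this. At its default settings, `vioplot` can fuse classes around 2.5 within-class standard deviations apart, even with tens of thousands of lengths.

Put the unrounded lengths through Hartigan's test, `diptest::dip.test(len)`, where a small p-value argues against one peak. Then locate any peaks with `DataVisualizations::MDplot(len)` and confirm them with `geom_violin` or a narrow-binned histogram, because MDplot can exaggerate minor bumps.

If two peaks hold up, look up each on your supplier's feed chart. Grading is worth considering if they call for different pellets, with the valley as a provisional dividing length. Expect the classes to overlap.

If you find no evidence of multiple peaks, the median is a reasonable starting point. Closer or unequal classes can still escape detection, so check that the pellet's recommended length range covers most of your stock before ordering.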